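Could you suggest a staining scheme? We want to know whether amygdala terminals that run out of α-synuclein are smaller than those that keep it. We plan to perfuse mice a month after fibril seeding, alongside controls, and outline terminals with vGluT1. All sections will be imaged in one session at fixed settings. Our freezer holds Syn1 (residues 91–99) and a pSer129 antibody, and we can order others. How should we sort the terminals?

Microscope drift is the usual worry, but one session at fixed settings should take care of that. I'd think harder about declaring something absent because a probe fails to bind, in samples where the target is packing together. A probe needs an exposed site, so a covered molecule can pass for a missing one. In electron microscopy, certain antibody fragments fail to bind the intact three-part envelope protein of HIV, probably because adjoining subunits cover their site.

Your freezer's obvious candidate, Syn1, binds at the edge of the fibril core, where aggregation may conceal its epitope. Your "empty" class could then include many terminals that still contain protein, and you would attribute their size to a loss that hadn't occurred.

Confirm any depletion with an antibody to the distant C-terminus, such as Syn9027 (130–140). Stain adjacent series from every mouse, each with vGluT1 and one of the two antibodies. Set each threshold from its own negative control, hold it across groups, and check that both label similar fractions in control mice. Expect them to agree better on dimming than on how many terminals are negative. So relate terminal size to intensity, separately for each antibody, and don't call terminals empty on Syn1's evidence alone.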